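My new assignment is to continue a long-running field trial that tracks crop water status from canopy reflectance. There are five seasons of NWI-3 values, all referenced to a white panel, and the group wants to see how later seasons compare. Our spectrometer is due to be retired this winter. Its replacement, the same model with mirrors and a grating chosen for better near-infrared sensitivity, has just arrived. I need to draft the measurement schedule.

I must schedule an overlap before the old unit goes. New optics can shift a 970 nm index even with panel referencing, and that shift would pass for a seasonal change. Both units will read identical plots together, wet through dry, with matched geometry and processing. I will add the mean old-minus-new difference to future values, or use a Deming line if the difference varies with the index. Then I will validate on separate plots and carry the calibration uncertainty into every comparison across the changeover.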